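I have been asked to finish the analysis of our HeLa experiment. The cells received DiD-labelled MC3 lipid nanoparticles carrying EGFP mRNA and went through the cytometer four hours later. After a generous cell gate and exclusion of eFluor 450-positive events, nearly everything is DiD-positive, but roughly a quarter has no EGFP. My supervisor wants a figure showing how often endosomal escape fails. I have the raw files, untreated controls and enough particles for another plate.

Cells end up DiD-bright and EGFP-dark when delivery stalls, but also when the particles injure them. Injured cells carry almost normal label and express next to nothing. In HeLa, eFluor 450 can miss about half of them, so I cannot trust this live gate yet.

First I will remove debris and doublets and back-gate the DiD-positive, EGFP-negative events onto forward versus side scatter, beside the untreated control. A new cloud with lower forward scatter and similar side scatter gets its own gate.

Then I need that second plate. I will stain unfixed cells with 5 µg/mL propidium iodide (PI) and titrated Annexin V in calcium-containing binding buffer for 15–30 minutes, dark, at room temperature, then dilute with binding buffer and acquire unwashed.

Nonexpressers that are low in forward scatter and stain-positive go down as damaged or dying. Only stain-negative ones in the main cloud remain candidates for poor escape or delay. My figure will show frequency, uptake and expression for both populations, because silently dropping the damaged cells would hide toxicity.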